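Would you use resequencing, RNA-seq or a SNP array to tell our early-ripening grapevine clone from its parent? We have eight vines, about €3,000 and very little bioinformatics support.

I'd use whole-genome resequencing and pay the provider to analyze it. Arrays test known SNPs, so clones nearly always look identical, while RNA-seq misses most of the genome and would mainly reflect ripening stage.

Assuming your eight vines include both types, sequence three of each at 30 to 40-fold coverage, or about 20 Gb per vine in paired 150-base reads. Young leaves give the cleanest DNA. Get quotes, but aim for roughly €1,500 for sequencing, €1,000 for analysis and €500 for validation. If that's tight, drop to two vines each before cutting depth.

Ask for joint calling against PN40024, or your cultivar's own assembly if available, and a ranked list of variants present in every early vine and absent from the parent vines. Specify that calls supported by only 10 to 25% of reads must be retained, because grape sports often carry mutations in just one cell layer. Have structural variants and transposon insertions included in the quote.

Then test about ten candidates on all eight vines by PCR and Sanger, using amplicon sequencing for those at low frequency. Two or three confirmed markers give you a cheap identity test, though probably not the cause of earliness.

If there's any doubt that the clone is the same cultivar, run a standard microsatellite profile first. Save RNA-seq for studying how its ripening differs.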